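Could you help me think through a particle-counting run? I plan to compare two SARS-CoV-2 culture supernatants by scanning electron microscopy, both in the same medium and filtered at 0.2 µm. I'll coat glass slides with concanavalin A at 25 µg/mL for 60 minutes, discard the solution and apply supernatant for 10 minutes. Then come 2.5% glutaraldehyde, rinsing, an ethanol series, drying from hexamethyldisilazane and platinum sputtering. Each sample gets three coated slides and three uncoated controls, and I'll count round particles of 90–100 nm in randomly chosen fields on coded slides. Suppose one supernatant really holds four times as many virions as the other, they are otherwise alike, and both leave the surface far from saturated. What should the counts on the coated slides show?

Proportional counts require each virion to have the same chance of capture in both samples. A 100 nm particle diffuses at roughly 4 µm²/s, so ten minutes samples only the nearest 50 µm or so of liquid. That layer becomes depleted, but by the same fraction at either concentration. Any medium glycoproteins competing for the lectin likewise reduce capture equally in both.

The coating could add a background of its own. A concanavalin A tetramer, however, is roughly 8 nm across, too small to mimic or bury a virion, and a 95 nm lookalike would require a compact aggregate of around a thousand tetramers. Reducing a fourfold ratio to threefold would take a background equal to half the weaker sample's true count. That is unlikely from a dilute solution that is discarded, followed by rinsing, especially since aggregates tend to be irregular and seldom fall in so narrow a size window.

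The coated slides should therefore show about four times as many particles per field for the richer supernatant, within counting error. Uncoated slides will probably show fewer particles for both samples. The coated counts measure relative abundance, since only a small fraction of the applied virions is captured.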